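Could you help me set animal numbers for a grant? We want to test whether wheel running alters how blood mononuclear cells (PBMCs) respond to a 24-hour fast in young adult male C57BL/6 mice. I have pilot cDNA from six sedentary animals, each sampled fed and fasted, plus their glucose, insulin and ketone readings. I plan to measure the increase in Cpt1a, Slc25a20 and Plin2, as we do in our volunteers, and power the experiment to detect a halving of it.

Change the endpoint first, or you may be budgeting around an increase that is absent. Those PPARα targets rise in people, but in mouse PBMCs after 24 hours, expect Plin2 to fall and the other two to show no clear rise.

Run Srebf1, Insig1 and Scd1 instead, since lower insulin should suppress this SREBP-1 pathway. Calculate fasted minus fed ΔCt per mouse, where positive values mean repression, and use the mean and standard deviation for your power calculation.

Experience across labs is mixed, so confirm that all three decrease in your pilot before fixing numbers.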